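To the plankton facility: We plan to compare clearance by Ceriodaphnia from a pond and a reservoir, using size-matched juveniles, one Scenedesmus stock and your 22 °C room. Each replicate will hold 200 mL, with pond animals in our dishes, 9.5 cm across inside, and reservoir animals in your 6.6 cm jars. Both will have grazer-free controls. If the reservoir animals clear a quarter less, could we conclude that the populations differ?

Reply: Each population would be tested in its own kind of container, so origin and surroundings would change together. Freely moving animals can adjust their activity to the space available, and any rate that depends on that activity may follow. Your controls account only for what the food does when left alone.

The water will stand about 2.8 cm deep in your dishes and 5.8 cm in our jars, giving depth-to-diameter ratios near 0.3 and 0.9. In Daphnia and Moina, the higher ratio slows swimming and lowers clearance at equal volume, with no change in oxygen. The probable reason is that more upward swimming brings more rests and fewer encounters with food. For Ceriodaphnia this is only a suspicion, but it would handicap the reservoir animals, and could produce your supposed result from two identical populations.

Since the shape of the water can itself alter grazing, please put both populations in one model of vessel at one fill. A diameter of 8.0 cm and a depth of 4.0 cm would hold your 200 mL. If both kinds must be used, test each population in each, with about six grazed vessels and six controls per combination, and equal stocking and mixing. A real population difference should persist between animals held in the same shape.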